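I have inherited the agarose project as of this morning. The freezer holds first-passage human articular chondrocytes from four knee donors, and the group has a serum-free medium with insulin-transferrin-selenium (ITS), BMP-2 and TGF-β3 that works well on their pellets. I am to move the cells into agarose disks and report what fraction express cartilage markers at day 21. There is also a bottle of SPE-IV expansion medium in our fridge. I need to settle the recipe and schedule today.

These cells are chondrocytes, and that decides the medium. Moving from pellets to agarose would worry me with human marrow mesenchymal stem cells isolated and expanded without serum. Those can die in the gel by about day 10 in a medium that suits their pellets, and I would give them 5% of their defined expansion medium throughout induction. Chondrocytes survive in agarose without that help. I can therefore use the pellet medium as it stands and leave the SPE-IV in the fridge.

1. I will prepare the usual high-glucose DMEM with 1% ITS, 1 mM sodium pyruvate, 50 µg/mL ascorbate-2-phosphate, 100 nM dexamethasone, 1% penicillin/streptomycin, 50 ng/mL BMP-2 and 10 ng/mL TGF-β3.
2. Keeping the donors separate, I will cast 100 µL disks of 2% low-melting agarose at 9 million cells/mL and grow them in 24-well plates. That means budgeting 900,000 cells for each disk.
3. They will get fresh medium on each of the first three days, and at intervals of two to four days afterward.
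4. I will use a spare, undigested disk from each donor for routine live/dead staining around day 10.
5. At three weeks, I will free the cells with 500 µL of agarase per disk, at 100 U/mL, for an hour at 37°C.
6. The fixable viability dye goes on first, followed by the antibody to surface integrin α10. After fixation and permeabilization, I will label procollagen IIB and run the cytometer.

My report will give both markers as fractions of live cells, since digestion may itself kill some. IIB will be the main figure because it is specific to cartilage, and α10 can miss cells that express it. Nothing here calls for a supplement titration, so I can book the hood and start.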